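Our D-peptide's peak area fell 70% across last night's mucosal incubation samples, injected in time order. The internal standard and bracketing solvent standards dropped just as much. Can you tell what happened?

Most likely the LC-MS lost sensitivity overnight as mucosal salts and lipids fouled the source. Digestion wouldn't lower the solvent standards too. Plot the peptide/internal standard ratio: if it's flat, with adequate signal and standards passing by ratio, your peptide was probably stable.

To confirm, inject a freshly prepared standard alongside one from last night. If both are low, clean the source, then check for a partly blocked needle or a leak if the signal doesn't return. If only the old one is low, suspect adsorption in the autosampler and try low-binding vials with more acetonitrile. If both have recovered, matrix probably built up on the column, so lengthen the wash.

Then rerun in random order, diverting the salt front to waste. Add solid-phase extraction if the drift returns.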